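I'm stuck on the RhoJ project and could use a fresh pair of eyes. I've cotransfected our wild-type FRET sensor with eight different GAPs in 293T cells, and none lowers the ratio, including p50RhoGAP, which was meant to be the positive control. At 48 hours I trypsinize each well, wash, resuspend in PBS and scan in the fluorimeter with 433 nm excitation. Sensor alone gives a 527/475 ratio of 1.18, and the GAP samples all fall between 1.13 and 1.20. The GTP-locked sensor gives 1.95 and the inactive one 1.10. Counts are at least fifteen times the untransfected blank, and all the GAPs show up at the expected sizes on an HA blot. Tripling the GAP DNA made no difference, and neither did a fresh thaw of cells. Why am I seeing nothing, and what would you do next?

Your sensor is already almost fully off, so the GAPs have nothing to lower. Wild type sits only about 10% of the way up your range, and the largest possible drop is about the size of your scatter. The likeliest cause is trypsinization, which can switch off a sensor for TC10, RhoJ's close relative.

To check whether RhoJ does the same, compare wild type and both mutants in attached and suspended cells. Grow them on poly-L-lysine and read the monolayers at 48 hours under PBS, using a microscope or bottom-reading plate reader and subtracting an untransfected blank. You can fix them in place (1% formaldehyde, 15 minutes) if live controls confirm that this preserves the range.

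If wild type sits well above the floor when attached, run the screen that way. Test p50RhoGAP against its catalytic arginine mutant before repeating the panel, since your negatives so far are uninformative. Save suspended cells for testing GEFs, where a low baseline helps.

If it stays low, raise the baseline with a GEF. Try a few Cdc42-family candidates, such as the intersectin DH-PH fragment, and titrate the best to the lowest dose giving about half your range, since excess GEF can mask a GAP. Start with GEF to sensor DNA ratios from 1:10 to 1:1, keeping total DNA constant.

If neither helps, try endothelial cells, where RhoJ is normally active, or measure GTP hydrolysis with purified RhoJ and GAP domains. Don't use the GTP-locked sensor to get a higher baseline, because GAPs can't turn it off.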